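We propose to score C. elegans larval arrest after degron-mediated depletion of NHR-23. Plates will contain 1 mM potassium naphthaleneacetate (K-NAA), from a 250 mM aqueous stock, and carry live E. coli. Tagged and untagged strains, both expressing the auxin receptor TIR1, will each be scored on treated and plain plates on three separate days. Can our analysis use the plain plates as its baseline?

The familiar objection is that TIR1 can deplete targets without auxin, but your untreated tagged animals would expose any resulting arrest.

I also considered whether the treatment changes feeding, since hidden deprivation can imitate a defect. Corynebacterium lacking lactate dehydrogenase, for instance, looks inherently feeble in oxygen-limited fermentors until given urea. For worms, the concern arises near 4 mM with ethanol stocks of natural auxin (IAA) or naphthaleneacetic acid, both of which, inexplicably, give poorer lawns than aqueous K-NAA.

Form and solvent thus decide the matter, and you already use the salt in water at the normal starting dose. Plain plates are its proper control. A weak phenotype would warrant piloting IAA too, since neither auxin is uniformly superior, but your baseline is sound. Compare treated with plain plates within each strain and day, as proposed.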